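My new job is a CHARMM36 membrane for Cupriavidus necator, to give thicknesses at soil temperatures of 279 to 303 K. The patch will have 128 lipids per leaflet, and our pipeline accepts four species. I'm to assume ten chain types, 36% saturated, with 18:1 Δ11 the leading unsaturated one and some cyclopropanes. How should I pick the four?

Whatever I pick, most of a diverse mixture gets thrown away. Rare components can matter collectively: their mismatched shapes probably keep the common ones from lining up. Trimming the list can also change the balance between broad classes.

If I paired palmitoyl with the leading kinked chains, I'd get 50% saturation and hardly any spread in length or bend position. My winter membrane could come out too thick, even partly gelled, and I'd credit that to the bacterium. Dominant native chains can over-order E. coli models in this way, but labs disagree, and I can't assume it carries over.

So I'll sort all ten chains into saturated, unsaturated and cyclopropanated, and match those fractions together with the headgroups, counting four chains for cardiolipin. Saturation stays at 36%, even if one species has no saturated tail. For the kinked classes I'll try cy17:0 cis-9,10 and oleoyl, whose Δ9 bond is more central than the native Δ11 and may compensate for the missing variety. Before reporting anything, I'll compare thickness, area and tail order with the full composition across the range, using microsecond replicates at 279 K.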